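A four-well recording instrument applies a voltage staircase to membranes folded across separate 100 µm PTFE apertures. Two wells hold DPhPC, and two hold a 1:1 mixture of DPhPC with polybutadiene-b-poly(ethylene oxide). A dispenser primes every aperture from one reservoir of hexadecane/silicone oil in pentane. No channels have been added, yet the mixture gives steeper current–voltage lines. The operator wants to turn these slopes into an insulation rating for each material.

Begin with what contributes to a well's current.

1. The amplifier records an offset, a charging current and conduction, so I = I(0) + C(dV/dt) + GV.

2. On a settled plateau, charging has ended. Therefore G = [I(V) − I(0)]/V, which is the measured slope.

3. Ions may cross the membrane or pass through defects at its edge. Parallel conductances add, giving G = G_membrane + G_edge. One slope cannot separate them.

4. Pentane evaporates, but the oil remains as a supporting rim. It could affect either term, so G belongs to a pairing of composition and oil.

5. Subtracting the lipid slope from the hybrid slope cancels the oil's contribution only if that contribution is equal in both. Here that assumption is unsafe. DPhPC seals with either hexadecane or hexadecane/silicone oil, whereas the hybrid is reported to leak with the latter and seal with the former.

6. The oil must therefore be varied as well. Keep some wells on the existing mixture, and prime silicone-free wells with 4% v/v hexadecane in pentane, bypassing the used dispenser. Allow two minutes for drying and five to ten minutes after membrane formation. Measure several independent membranes for all four pairings.

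7. Since capacitance falls as thickness rises, use it to exclude oil plugs, whose low conductance would mimic good seals.

8. For each composition, calculate Δ = mean G with silicone oil − mean G without it. A hybrid Δ clearly above the scatter, together with a lipid Δ near zero, indicates incompatibility.

9. In that case, rate both materials using hexadecane alone, taking roughly 0.1 nS as the upper limit for a good seal.

This reasoning does not locate the leak or predict its size. The evidence is qualitative and limited to one short copolymer in 150 mM NaCl, so repeat steps 6 to 8 for other formulations.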